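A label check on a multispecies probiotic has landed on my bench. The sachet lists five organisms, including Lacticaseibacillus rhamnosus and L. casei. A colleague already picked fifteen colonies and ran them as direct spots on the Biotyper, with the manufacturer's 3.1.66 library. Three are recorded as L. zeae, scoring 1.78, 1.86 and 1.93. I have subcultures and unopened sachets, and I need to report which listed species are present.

It would be easy to tick off L. casei, since it is closest to L. zeae and has only one reference spectrum. Yet for supplement colonies run this way, L. zeae at 1.7–2.0 points first to L. rhamnosus. Having thirteen spectra doesn't stop that species from being miscalled. I'll work in this order.

1. I'll read the ranked matches. A near tie between L. casei and L. zeae well above 2.0 would tentatively favor L. casei, but my three score too low for that.
2. I'll respot them with 70% formic acid, which may give better spectra.
3. Most importantly, my first PCR will target L. rhamnosus, with primers known to exclude L. zeae and L. casei. Those two and L. paracasei will be negative controls, and L. rhamnosus will be the positive control.
4. If the DNA is amplifiable but tests negative, I'll try L. casei and L. paracasei assays, followed by housekeeping gene or genome sequencing.
5. I'll back up positives with an independent assay. Sequencing 16S can support L. rhamnosus, though it barely separates L. casei from L. zeae.
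6. I'll return to the label. Its L. rhamnosus supports my expectation, while its L. casei may well be L. paracasei.

I also can't declare anything absent from fifteen picks. For 95% detection of a species making up a fraction p of colonies, I need ln(0.05)/ln(1−p) random picks, or 29 when p is 0.1. I'll run PCR on pooled plate growth and on the powder itself. A signal only in the powder would suggest scarce or nonculturable cells.

My starting guess reflects a single laboratory's experience, so nothing gets renamed unconfirmed. I wouldn't assume it holds for an updated or in-house library, full protein extraction, or a source such as raw milk, where real L. zeae is plausible.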